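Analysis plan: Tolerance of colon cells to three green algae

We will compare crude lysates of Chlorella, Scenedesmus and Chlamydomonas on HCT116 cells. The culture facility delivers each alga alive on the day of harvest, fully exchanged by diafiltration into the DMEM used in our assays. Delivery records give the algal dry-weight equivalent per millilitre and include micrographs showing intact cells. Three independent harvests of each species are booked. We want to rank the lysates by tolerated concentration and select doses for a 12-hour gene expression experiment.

Homogenise the suspensions as delivered and find their limits by ordinary serial dilution. Extra preparation is needed when the starting material is a dried powder, because drying leaves growth-medium residues on the biomass. Washable material, possibly salts, can then inflate toxicity and distort rankings unless it is rinsed away before disruption. Our algae have never been dried, and their growth medium has already been replaced with assay medium. Further washing would only add handling and risk losing biomass.

1. Adjust all suspensions with DMEM to the same dry-weight equivalent, so that comparisons refer to equal amounts of algae.
2. Bead-homogenise at 4°C. Inspect each lysate under the microscope and continue if many cells remain whole, since poor breakage could make a tough species seem harmless.
3. Clear beads and coarse fragments at 200 × g for 10 minutes. Avoid filters and harder spins, which may remove lipophilic constituents. Freeze aliquots at −70°C.
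4. Express each dose as % w/v, equal to 100 × grams of dry-weight equivalent ÷ millilitres of homogenate ÷ dilution factor.
5. Apply tenfold dilutions from 1% to 0.0001% for the entire 12 hours. Include untreated cells, cells given DMEM processed with beads alone, and cell-free wells to detect pigment interference.
6. Define the limit as the highest dose that preserves normal morphology and at least 90% of control viability. Narrow it with twofold steps.
7. Rank the species using harvests as the independent replicates, and report the spread between harvests. Treat differences smaller than one dilution step as unresolved.
8. Take half of each limit forward, and verify viability on a companion plate during the expression experiment.

Consistent differences will be reported as properties of these algal lysates at 12 hours. Any longer exposure will need its own titration.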